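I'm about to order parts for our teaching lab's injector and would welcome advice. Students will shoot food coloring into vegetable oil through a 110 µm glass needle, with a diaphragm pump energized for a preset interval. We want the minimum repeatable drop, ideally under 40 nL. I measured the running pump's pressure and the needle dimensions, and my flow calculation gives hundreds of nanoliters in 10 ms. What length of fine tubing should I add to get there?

You may need none. Your calculation uses the pressure of a pump that is already running. Yours starts from a standstill and must pressurize the air line, so over 10 ms the needle probably sees much less.

Before ordering, try the existing needle at the pump's highest setting for 10 ms. Photograph a handful of drops next to a scale and apply V = πd³/6. Any diameter below about 424 µm meets your goal, and approximately 25 nL may be within reach.

Now subtract a millisecond or two at a time, with repeats, until the injector skips or the sizes become much less even. Adopt the shortest interval that avoids both, and recheck it with a separate set of drops. Variation of about 15% in volume would be unsurprising.

Unless the dye jets, resist weakening the pump. You would need longer bursts for reliable ejection, and the resulting near doubling of minimum volume could put your target out of reach.

These estimates are lightly tested, so let your photographs decide. A stronger pump, or a valve on a pressurized reservoir, would need its own survey of pressures and times.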